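Following the heat from a bacterial culture is meant to reveal whether an additive is toxic. A single early growth rate can miss the harm, because it blends maximal rate with nutrient affinity, which may shift in opposite directions. In general, a summary can conceal a large change in one ingredient.

Consider a clinical case.

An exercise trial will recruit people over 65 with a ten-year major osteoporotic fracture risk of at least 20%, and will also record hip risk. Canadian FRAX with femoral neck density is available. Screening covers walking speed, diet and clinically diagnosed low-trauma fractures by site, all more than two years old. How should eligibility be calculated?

FRAX's prior-fracture answer is also a summary, and it flattens differences among its ingredients. It stands where the growth rate stood, with site and number hidden inside. The effect here is dilution, without cancellation: risk after vertebral or multiple fractures comes out too low, and eligible volunteers would be refused.

Since the calculator cannot separate these histories, correct its output with empirical factors. Multiply major fracture probability by 1.3, once, after a clinical vertebral fracture or at least two fractures, excluding skull, neck, hands, ankles and feet. Multiply hip probability by 1.7 only after at least two. Leave a lone hip fracture unadjusted. A volunteer scoring 16% with one clinical vertebral fracture thus reaches 20.8% and qualifies.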